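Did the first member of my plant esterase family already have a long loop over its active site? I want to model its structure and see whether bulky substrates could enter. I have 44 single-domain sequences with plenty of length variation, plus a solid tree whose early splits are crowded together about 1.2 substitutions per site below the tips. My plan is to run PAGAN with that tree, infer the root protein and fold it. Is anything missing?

Long, separate histories scatter indels through loops, and aligners may then split homologous residues into extra columns. That appears worse than over-merging and could lengthen your ancestral loop artificially. Your tree is no safeguard: supplying it can worsen roots from PAGAN or Clustal Omega while helping other nodes. Prefer MAFFT L-INS-i (`--localpair --maxiterate 1000`), and cross-check with PRANK, which does profit from your tree. Reconstruct both untrimmed alignments on that tree, and call the loop uncertain if they disagree. This guidance is simulation-based, so test it by simulating your own family.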